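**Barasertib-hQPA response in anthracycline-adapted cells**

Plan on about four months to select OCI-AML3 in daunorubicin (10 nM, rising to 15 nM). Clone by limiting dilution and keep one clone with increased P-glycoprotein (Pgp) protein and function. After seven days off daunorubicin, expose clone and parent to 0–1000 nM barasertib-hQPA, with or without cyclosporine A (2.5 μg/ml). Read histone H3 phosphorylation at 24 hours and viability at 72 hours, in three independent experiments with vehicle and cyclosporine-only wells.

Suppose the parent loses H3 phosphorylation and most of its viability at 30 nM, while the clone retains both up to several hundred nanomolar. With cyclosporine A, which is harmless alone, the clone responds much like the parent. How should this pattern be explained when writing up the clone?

It helps to follow the drug from the medium to the readout. Barasertib-hQPA is already the active form, so differences in prodrug activation don't arise. Serum binding and losses to plastic should be the same for both lines. Once at the cell, the drug either reaches Aurora B or is exported. Retained H3 phosphorylation shows that the clone's kinase is still working, which places the resistance upstream of cell death. Restored sensitivity with cyclosporine A shows that the kinase remains inhibitable, arguing against a target mutation or an apoptotic defect.

The remaining question is which pump removes the drug. Daunorubicin can select for MRP, and cyclosporine A is not perfectly specific. However, to overturn the Pgp explanation, MRP would have to be raised, transport this drug well enough to account for most of a roughly tenfold or greater shift, and be almost fully blocked by about 2 μM cyclosporine A. That concentration inhibits Pgp well but MRP relatively weakly, and you have independently shown increased Pgp protein and function. BCRP can also export this drug, but it is a less usual product of daunorubicin selection and is likewise less sensitive to cyclosporine A. Neither is likely to dominate.

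I would write that the clone's resistance is attributable to Pgp-mediated efflux, which keeps intracellular barasertib-hQPA below the level needed to inhibit Aurora B. Cyclosporine A blocks that efflux, restoring both target inhibition at 24 hours and loss of viability at 72 hours. Describe reduced drug accumulation as inferred, since you will not have measured it directly.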